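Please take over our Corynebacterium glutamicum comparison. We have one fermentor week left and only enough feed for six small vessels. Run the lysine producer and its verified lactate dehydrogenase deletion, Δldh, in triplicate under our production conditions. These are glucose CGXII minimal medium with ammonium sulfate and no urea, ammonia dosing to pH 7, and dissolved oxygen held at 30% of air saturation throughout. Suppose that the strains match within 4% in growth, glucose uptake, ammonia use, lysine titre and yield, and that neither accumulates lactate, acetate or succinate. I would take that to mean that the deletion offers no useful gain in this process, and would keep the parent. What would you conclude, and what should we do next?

I have six vessels and one week, so I need to know whether this null result would answer the production question or merely hide a benefit.

Glucose enters, passes through glycolysis and the pentose phosphate pathway, and reaches pyruvate. Deleting ldh saves carbon only if some would otherwise leave as lactate. I know that C. glutamicum makes lactate mainly when oxygen runs short. At 30% of air saturation, respiration should reoxidize NADH comfortably, leaving little for the deletion to save. The absence of lactate, acetate and succinate fits that.

Could the parent be making lactate and consuming it again? This organism does have a separate, quinone-linked enzyme that oxidizes lactate, so zero accumulation does not prove zero flux. But that loop returns the carbon to pyruvate, and any meaningful cost would show up in growth, glucose uptake or lysine yield. Those all match.

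Could the medium be masking a difference? Lysine needs plenty of nitrogen, and urea has been left out, but ammonium sulfate supplies it and ammonia dosing replenishes it. Holding pH at 7 could conceal acid production, except that I would then expect different ammonia use or measurable acids, and I have neither. In any case, these are the production conditions, so a limit they impose belongs in the comparison. A failed deletion is no explanation either, since the strain is verified.

I could imagine the mutant behaving differently in an oxygen-starved pocket of a large tank. Nothing stated puts such pockets in this process, though, and diverting vessels to oxygen limitation would weaken the triplicates to answer another question. Three runs per strain cannot exclude a gain of a percent or two, but with every measure within 4% and no lost by-product carbon to recover, I have no reason to chase one.

I am fairly confident that the proposed reading is right. I will run the three parent and three Δldh vessels as specified and, given these results, record no useful gain in this oxygen-controlled process and keep the parent.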